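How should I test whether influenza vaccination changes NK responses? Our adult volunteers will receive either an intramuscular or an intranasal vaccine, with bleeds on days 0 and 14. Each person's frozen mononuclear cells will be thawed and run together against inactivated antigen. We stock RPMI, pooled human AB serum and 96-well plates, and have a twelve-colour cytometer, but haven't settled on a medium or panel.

Best answer: Drift between runs is the usual concern, but running each person's visits together covers that.

Think instead about whether anything you add already contains what the treatment is meant to produce. If it does, the "before" sample gets a head start, and fixing that ingredient across samples shuts out one route by which the treatment acts.

Your AB serum would bring anti-influenza IgG to every well. It supports CD107a and CD25 before vaccination, so both can stay nearly flat and make either vaccine seem inert. CD25 won't reveal T cell help either, as it relies on IgG and type I interferon, with no detectable need for IL-2.

Run two assays. For antibody effects, test each donor's paired plasma on the same baseline cells, starting with split antigen for six hours, and read CD107a. Analyse the vaccines separately: a rise can follow injection, but isn't seen after the nasal vaccine. Labs disagree even on the direction, so establish yours.

For cellular effects, measure IFN-γ after 18 hours in 10% intact or protein G-depleted serum from one lot. Check that IFN-γ survives depletion, subtract the no-antigen controls, and compare visits within each medium, grouping donors by cytomegalovirus serostatus.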